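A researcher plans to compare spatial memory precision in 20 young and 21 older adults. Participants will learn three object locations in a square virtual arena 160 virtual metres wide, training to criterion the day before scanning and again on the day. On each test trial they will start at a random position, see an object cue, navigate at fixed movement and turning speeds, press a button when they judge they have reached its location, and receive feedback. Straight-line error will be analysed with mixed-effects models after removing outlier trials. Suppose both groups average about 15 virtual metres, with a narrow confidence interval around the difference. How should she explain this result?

The obvious reading is that older adults remember these locations about as precisely as young adults. An error of 15 virtual metres is under a tenth of the arena's width, whereas stopping at random would give errors of very roughly 60 to 80 metres. Both groups have clearly learned the locations, and the narrow confidence interval rules out a large difference in accuracy.

Could older adults be concealing poorer memory by responding more slowly? For that to explain the match, young adults would have to hold more precise memories but waste the advantage by hurrying. That is a serious possibility in tasks with deadlines or rapid choices. Here, movement and turning speeds are the same for everyone, participants stop when they are satisfied, and feedback encourages both groups to be accurate. Travel itself provides seconds in which to recall one of only three well-practised locations. Further pausing may help someone get their bearings, but it is unlikely to sharpen an imprecise memory of the target. Longer trials would therefore indicate less efficient navigation without overturning the finding about precision.

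The straightforward reading holds. She should report the difference with its confidence interval and conclude that, after training to criterion and with continuing feedback, older adults locate the objects about as precisely as young adults.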